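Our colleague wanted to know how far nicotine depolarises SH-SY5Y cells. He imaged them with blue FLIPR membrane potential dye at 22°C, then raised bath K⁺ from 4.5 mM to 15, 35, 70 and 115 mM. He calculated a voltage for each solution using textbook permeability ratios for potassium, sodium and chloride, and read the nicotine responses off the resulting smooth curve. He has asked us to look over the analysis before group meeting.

The weak point is those ratios. If they exaggerate Na⁺ and Cl⁻ permeability, his Goldman-Hodgkin-Katz voltages sit too close together, and every nicotine response comes out too small. Smoothness would not reveal this.

He should first multiply the slope of ln(F/F0) versus calculated voltage by 25.4 mV, using background-subtracted fluorescence relative to baseline. This gives the magnitude of the dye's apparent charge, z. The expected charge is approximately −0.7, and a magnitude of 1 or higher suggests compression.

The repair is to regress ln(F/F0) on ln(K/4.5), keeping only steps above 10 mM, including an intercept and inspecting for curvature. Taking that Nernst slope as |z|, he can recalculate ΔV = (25.4 mV/|z|) × ln(F/F0).

He must then judge the new charge too. Errors can be as small as about 10% when potassium governs the potential, but no cell line, HEK included, can be presumed to behave that way. A magnitude around 0.6–0.7 supports the refit, although that range has had little direct validation. Something like 0.3 may mean his cells fall short of the Nernst depolarisation, making the revised answers twice too large or more. He should withhold those numbers until they are checked by patch clamp.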